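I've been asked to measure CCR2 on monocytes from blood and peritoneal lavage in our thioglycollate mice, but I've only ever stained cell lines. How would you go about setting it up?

I'd use flow cytometry, piloting on one naive and one treated mouse.

1. Collect 100 µL of blood into EDTA and lyse the red cells. Lavage with 5 mL cold PBS containing 2 mM EDTA. Monocytes are plentiful around 18 to 24 hours, with macrophages dominating by day three.
2. Block up to a million cells with anti-CD16/32.
3. Stain with titrated anti-CCR2 (SA203G11 works well), CD45, CD11b, Ly6C, Ly6G, F4/80, Siglec-F and a viability dye for 30 minutes at 4°C. If CCR2 is dim, try it first at 37°C.
4. Exclude neutrophils and eosinophils, then gate CD11b-positive, Ly6C-high cells. In blood, these are your positive control.

Run a fluorescence-minus-one control for each tissue, since autofluorescence differs. Expect dimmer CCR2 in lavage, where CCL2 drives internalisation.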